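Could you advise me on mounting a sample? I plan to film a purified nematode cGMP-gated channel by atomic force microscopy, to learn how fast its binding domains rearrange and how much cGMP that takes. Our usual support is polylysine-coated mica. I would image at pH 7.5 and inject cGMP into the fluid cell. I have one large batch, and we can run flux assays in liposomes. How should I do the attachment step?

Mount it in two ways before you time anything. Rat P2X4, an ATP-gated channel, can need minutes and high doses on polylysine for movements that take seconds under other conditions. The coating may hinder the subunits or attract the nucleotide, although pH and delivery may explain much of the gap. Your channel may be unaffected, but a single surface cannot tell you that.

1. Measure the batch's activity and dose response in liposomes, with the best time resolution you can get. You need this reference because two imaging samples could agree and both be slow.
2. Adsorb one portion to your usual coated mica.
3. Adsorb another to uncoated mica. As a starting point, pretreat it with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. This works for P2X4, so see whether it holds your protein too.
4. Use exactly the same imaging buffer, cGMP doses, injection and scan settings for both. This matters most, because changing pH or delivery along with the surface leaves you unable to say which made the difference.
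5. Record a baseline, then add cGMP while scanning. On each surface, also inject buffer without cGMP.
6. If movement blurs the images, one workable approach is to scan at two frames per second and average ten similarly oriented particles per time point. Look at individual particles and unsymmetrized averages too, since imposed symmetry or picking only the expected shape can exaggerate a change.
7. Set the response on each surface against the liposome measurements.

If the coated sample alone lags, use less coating or replace it. If both lag, check pH, cGMP delivery and protein activity, then try a supported lipid bilayer. If the channel shows its normal speed and dose response on polylysine, keep your usual support.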